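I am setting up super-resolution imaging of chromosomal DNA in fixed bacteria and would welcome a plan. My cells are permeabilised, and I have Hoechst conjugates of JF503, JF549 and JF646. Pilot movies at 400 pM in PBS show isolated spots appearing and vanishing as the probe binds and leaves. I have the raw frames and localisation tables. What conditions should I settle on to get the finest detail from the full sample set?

Most people stay in PBS, reasoning that PAINT needs no switching buffer and that thiols push dyes into dark states. That sacrifices photons. These probes are brighter in a Tris buffer containing cysteamine (MEA), and their binding times remain similar.

Make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, then bring the mixture to pH 8.0. You need no oxygen scavenger. JF503-Hoechst benefits most, with localisation uncertainty falling by about a third, equivalent to roughly double the signal.

Raise the probe from 400 towards 800 pM, stopping before spots overlap. Collect 10,000–15,000 frames of 20–30 ms under inclined (HILO) illumination at 1–5 kW/cm².

Before committing, image one field in both buffers at identical settings, with at least three washes between them. Compare photons per frame and nearest-neighbour precision on unmerged localisations. Confirm that events have not shortened and their rate is steady, then merge consecutive localisations.

Support comes from whole recipes in fixed E. coli, so MEA itself may not be the cause. If you later add PAmCherry, use thiol-free 150 mM Tris at pH 8.0.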